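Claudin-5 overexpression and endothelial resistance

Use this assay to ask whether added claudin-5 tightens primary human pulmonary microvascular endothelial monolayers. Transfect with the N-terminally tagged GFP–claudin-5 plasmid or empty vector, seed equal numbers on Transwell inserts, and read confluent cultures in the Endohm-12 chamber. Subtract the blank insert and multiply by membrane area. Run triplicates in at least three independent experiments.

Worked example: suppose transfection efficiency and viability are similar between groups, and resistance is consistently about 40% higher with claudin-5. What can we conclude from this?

Your comparison depends on the resistance difference coming from the junctions, so I would first consider the size of the signal. Primary lung endothelial monolayers have fairly low resistance, and the blank can be a substantial part of the raw reading. A 40% rise may therefore be only several to a few tens of ohm·cm², as a rough estimate. Temperature or insert variation could disturb an individual reading, but the Endohm's fixed electrodes suit this range, and an artefact would have to favour the claudin-5 wells repeatedly across independent experiments. That is unlikely with matched handling. Equal seeding, confluence and similar viability also make unequal coverage a poor explanation.

The other reasonable concern is the GFP tag. Claudin-5 binds ZO scaffold proteins through its C-terminus, which your N-terminal fusion leaves free. Any remaining interference would more likely weaken the protein than produce tightening, and GFP itself has no evident means of raising resistance by 40%.

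You can conclude that expressing GFP–claudin-5 tightens these monolayers, raising their electrical resistance by about 40% over empty vector under these culture conditions. Report the absolute blank-corrected values alongside the percentage. The result describes the barrier to small ions across the whole monolayer, including any untransfected cells, and it answers the question the assay was set up to ask.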